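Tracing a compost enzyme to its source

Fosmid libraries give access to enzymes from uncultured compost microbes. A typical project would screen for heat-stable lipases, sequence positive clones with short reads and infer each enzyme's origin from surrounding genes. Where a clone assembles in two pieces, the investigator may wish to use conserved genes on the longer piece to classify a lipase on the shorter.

That inference requires both pieces to belong to the same insert. In pEPIFOS-5 clones of cow rumen DNA, two unjoinable contigs can instead represent two inserts, with two entire vector backbones separating them around one circle. Their combined length can be a normal one, a little above 30 kb. Whether compost libraries behave likewise is not established, so the same precaution applies.

Before transferring any taxonomic assignment, sequence the fosmid on a long-read instrument and build the complete circle with vector included. Reads that begin in one insert, cover a whole backbone and continue into the other identify the double arrangement. Test the assembly by digesting with an enzyme that cuts the inserts but not the backbone. Digestion within the backbone may fail to distinguish this circle from two separate fosmids.

When reads or a sequenced PCR product unite the pieces without vector, classify them together. When vector divides them, subclone to locate the lipase activity and classify that insert from its own genes alone.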